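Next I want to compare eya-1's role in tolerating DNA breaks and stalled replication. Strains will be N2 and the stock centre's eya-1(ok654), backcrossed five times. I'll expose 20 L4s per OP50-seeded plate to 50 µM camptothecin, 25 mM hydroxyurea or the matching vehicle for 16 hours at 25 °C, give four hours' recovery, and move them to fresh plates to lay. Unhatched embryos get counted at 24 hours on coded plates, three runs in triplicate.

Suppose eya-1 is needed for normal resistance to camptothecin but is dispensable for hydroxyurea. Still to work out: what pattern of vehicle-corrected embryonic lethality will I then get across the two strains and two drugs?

A deletion strain from a mutagenised stock can carry other lesions, so it is fair to ask whether one could distort the comparison. Five backcrosses leave roughly 3% of the unlinked original background, plus a larger stretch around eya-1. To change your pattern, a surviving variant would have to confer appreciable hydroxyurea sensitivity or suppress the camptothecin phenotype. Few random variants do either, and nothing here points to one. Rescue or a second allele would strengthen the eventual attribution, but this possibility doesn't alter the prediction.

The mutant may also lose some embryos without any drug, since eya-1 has developmental roles. That would obscure the result only if baseline hatching were so poor that little room remained for further loss. Your matched vehicles handle a moderate baseline, provided you calculate induced lethality as one minus the ratio of treated to vehicle hatching fractions for each strain. Keep hatched but abnormal larvae out of the unhatched count.

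Timing matters somewhat for hydroxyurea. It acts on replicating germ cells, whereas many of the earliest embryos come from nuclei that were already in meiosis during exposure. Its effect on hatching may therefore be modest, with some of the response appearing as fewer eggs. This limits how strongly you can interpret a negative result, so record egg numbers too, but it wouldn't create a strain difference under your supposition. Camptothecin can damage meiotic nuclei as well, and carried-over damage can kill early embryos, so your window should reveal that sensitivity.

You should get a drug-specific interaction. Camptothecin will cause clearly more vehicle-corrected embryonic lethality in eya-1(ok654) than in N2, while hydroxyurea will cause similar, probably low to modest, corrected lethality in both. The absolute percentages can't be derived from the doses alone, but the mutant's excess should be confined to camptothecin.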